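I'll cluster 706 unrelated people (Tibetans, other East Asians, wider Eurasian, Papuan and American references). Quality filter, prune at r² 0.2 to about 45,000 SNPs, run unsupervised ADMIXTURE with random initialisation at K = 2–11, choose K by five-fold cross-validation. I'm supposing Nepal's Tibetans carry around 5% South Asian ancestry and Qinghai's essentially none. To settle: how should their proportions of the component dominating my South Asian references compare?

I'll start with whether 5% is large enough to see after pruning. South Asians and Tibetans are well differentiated, with an FST of roughly 0.05–0.1. Across 45,000 approximately independent SNPs, that suggests a rough error of one percentage point per person, and a few tenths of a point for a mean of twenty people, before real variation between individuals. A five-point difference comfortably exceeds that, so I haven't run short of information.

Could a random start leave the search at a local optimum? It could, especially at high K, where several ways of splitting closely related populations fit almost equally well. To erase this contrast, though, it would have to merge South Asian with East Asian ancestry or absorb the Nepalese mixture into its own cluster. The first is a very poor fit with these references. Alternative solutions are much likelier to rearrange the finer East Asian components, and comparing likelihoods across a few seeds would expose that.

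The second possibility could arise at high K if a drifted Nepalese group gets its own component, hiding some of its South Asian share. That would be visible across K = 2–11, and would tend to shrink the difference without reversing it. At the lowest K, South Asians will share a component with western Eurasians, which changes the label and exact percentage but preserves the direction.

I therefore expect Nepal's Tibetans to show clearly more of the component dominating the South Asian references, at a few percent and plausibly near 5%, against approximately zero to 1% in Qinghai. I'd go ahead and report that comparison at the cross-validated K, treating the percentage as approximate because the references are themselves mixtures.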